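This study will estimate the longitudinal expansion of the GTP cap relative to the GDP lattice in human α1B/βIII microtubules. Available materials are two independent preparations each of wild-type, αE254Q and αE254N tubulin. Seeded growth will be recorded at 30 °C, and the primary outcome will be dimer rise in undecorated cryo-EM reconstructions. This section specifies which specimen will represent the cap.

The primary specimen will be a blend of about 20% αE254Q and 80% αE254N, adjusted for each preparation to match wild-type plus-end speed at the same concentration. Q will remain the minority component because, despite being the smallest change, it alone causes curvature and overly rapid growth and nucleation. It would also be expected to yield about 0.8 Å of expansion, against 1.7 Å for the blend. Acceptance will require three untuned properties: wild-type-like nucleation, wild-type-like persistence length and predominantly 13 protofilaments without glycerol. All geometry will be attributed to a mimic.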